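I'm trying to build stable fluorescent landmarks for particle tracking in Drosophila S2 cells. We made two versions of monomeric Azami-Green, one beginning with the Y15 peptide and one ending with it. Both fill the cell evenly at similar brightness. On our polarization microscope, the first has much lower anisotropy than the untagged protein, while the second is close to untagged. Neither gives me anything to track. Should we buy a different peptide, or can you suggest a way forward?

Keep Y15, because those similar images probably have different causes. Low anisotropy in your first construct suggests energy transfer within clusters too small to resolve. The second is probably barely assembling, which can happen when Y15 is the last thing in the chain. Swapping peptides would leave you with a monomeric cargo, and visible particles appear to need cargo that oligomerizes and bridges the fibrils.

1. Build start, full-length Y15, short glycine linker, tetrameric Azami-Green, stop.
2. As an alternative, build tetrameric Azami-Green, linker, Y15, HA epitope, stop. The HA keeps the tag off the extreme C-terminus.
3. Compare both with an HA-free version of the second design at matched expression. The placement evidence is thin and comes from superfolder GFP in mammalian cells, so your cargo and fly cells need this check.
4. Image them beside untagged and central-proline controls, measure anisotropy, and see whether they pellet from lysates.

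Expect solid-like particles with little recovery after bleaching. That may suit landmarks, but they will not model liquid droplets.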